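# Interpreting TRBC1-dim T-cell subsets

In flow cytometry of mature human αβ T-cells, staining for TRBC1 alone produces spurious dim subsets in roughly a quarter of specimens. They occur in CD4+ and CD8+ cells, in both benign and neoplastic samples, so dimness neither proves nor excludes malignancy. The dim signal is an assay artefact whose mechanism is unknown. Whether benign dim subsets include small clones is not established.

Single staining also misleads about isoform. Expect about two-thirds of TRBC1-dim neoplasms to be TRBC2-restricted, and about one in eight TRBC1-negative neoplasms to stain for neither isoform. Dual TRBC1/TRBC2 staining resolves the dim subsets, so use it.

The following panel, gating and thresholds are a workable setup.

1. Combine anti-TRBC1 (JOVI.1-FITC) and anti-TRBC2-AF647 in one tube with antibodies to CD2, CD3, CD4, CD5, CD7, CD8, CD19, CD45 and TCRγδ. For Sézary assessment, substitute CD26 for TCRγδ.
2. Acquire about 100,000 cells, with at least 200 events per assessed subset.
3. Gate the suspect αβ population on markers other than TRBC1 and TRBC2. Selecting dim cells and then citing their uniform staining is circular.
4. Plot TRBC1 against TRBC2, and divide TRBC2-positive by TRBC1-positive events. A ratio below 0.18 or above 5.7, meaning over 85% of one isoform, indicates restriction.
5. If surface CD3 or TRBC is dim or absent, stain the other surface antigens first, then fix, permeabilise and stain both isoforms in the cytoplasm.

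Check the dual-stained subset beside a normal control. If the control separates poorly, retitrate. If the subset is polytypic, do not call a clone. If restricted, report the isoform. If dim or double-negative, exclude γδ and NK cells and follow step 5, reporting persistent absence as TRBC loss. If it cannot be gated independently, report it as indeterminate.

Restriction alone does not establish malignancy. T-cell clones of uncertain significance occur in about one in eight samples without T-cell malignancy. They are mostly CD8+ and typically make up about 5% of lymphocytes, against about 70% for neoplastic clones. Reserve that label for demonstrated restriction, weighing size, phenotype and clinical context.

These frequencies are not established for other instruments, conjugates or antibody concentrations. Dim surface TRBC is expected on CD3-dim thymocytes and lymphoblasts.

With only TRBC1 available and no dim subset, below 15% or above 85% positivity still indicates clonality. A single dim peak across an independently gated, phenotypically distinct population can support an expert's qualitative judgement of clonality. Otherwise, do not force dim events into positive or negative percentages. Report the subset as indeterminate and, when clinically warranted, request dual staining, Vβ analysis or TCR gene rearrangement testing.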